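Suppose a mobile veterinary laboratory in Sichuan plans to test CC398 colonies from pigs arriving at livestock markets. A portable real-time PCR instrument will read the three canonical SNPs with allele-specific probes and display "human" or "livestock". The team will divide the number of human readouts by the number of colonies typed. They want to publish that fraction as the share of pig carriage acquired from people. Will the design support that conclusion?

Report the fraction as "outside the classic livestock clade", and sequence the isolates for placement in a regional tree before attributing any to people. The reason follows from how a readout arises.

A substitution appears in an ancestor and passes to its descendants, whichever host they later occupy. The three SNPs distinguish the descendants on one branch, the classic European and North American livestock lineage. Probes read the same bases as a sequencer does, so the instrument inherits this meaning.

Now divide the colonies into four groups. Let C be the number in the classic lineage, R the number in the regional, mostly animal clade found in China, H the number in human-associated clades, and U the remainder. With N = C + R + H + U, the instrument gives:

Human-readout fraction = (R + H + U) / N.

The quantity relevant to spillover is H / N. The two agree only when R and U are negligible. Yet most Chinese livestock isolates known by 2019 type as human, and most of those fall in R. The displayed fraction could therefore be large even if H were zero. Testing more pigs would only estimate the same sum more precisely.

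Separating the terms requires further information:

1. Keep and sequence the colonies. Their known animal origin lets you check how large R is in these markets.
2. Screen for scn, chp, sak and tet(L). Among human readouts, an incomplete immune evasion cluster plus tet(L) points towards R, while a complete cluster fits spillover better. Other lineages share these features, so they serve as support.
3. Build a recombination-masked tree with classic livestock references and regional animal and human genomes, including methicillin-susceptible ones.
4. Map host and genes onto it, and count each group.

Publish (C + R) / N as the livestock-associated share, list U separately, and describe H / N as compatible with spillover from people.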